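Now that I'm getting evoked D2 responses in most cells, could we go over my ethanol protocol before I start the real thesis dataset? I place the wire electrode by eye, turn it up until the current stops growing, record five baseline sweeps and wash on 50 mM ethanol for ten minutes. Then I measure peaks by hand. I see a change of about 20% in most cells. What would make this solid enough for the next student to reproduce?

The most useful change is to stop using maximal stimulation, which can hide potentiation. Run a short input-output curve, set the intensity to give about half the maximum, and leave it there. Place the electrode at a measured distance, say 100 µm from the soma, and save an image.

Next, show that the 20% isn't drift. Stimulate once a minute and collect ten minutes of baseline, requiring less than 10% change between its halves. Follow with ten minutes of ethanol and fifteen to twenty of washout. Interleave cells switched to a second reservoir of plain ACSF, and make that your main comparison. Prepare ethanol fresh (2.92 mL of absolute ethanol per liter), cover the reservoir to limit evaporation, and use one cell per slice.

Replace hand measurement with a script that averages a short window around the peak, then compares the last five baseline sweeps with the last three in ethanol. Fix exclusions beforehand, such as a series resistance change above 20%, and analyze blind. Use your pilot variability to plan animal numbers, and account for cells sharing a mouse.

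For the next student, write one page giving solutions, blockers, train settings, holding potential, temperature, flow rate and the bath delay measured with dye. Store it with the script and an example recording.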